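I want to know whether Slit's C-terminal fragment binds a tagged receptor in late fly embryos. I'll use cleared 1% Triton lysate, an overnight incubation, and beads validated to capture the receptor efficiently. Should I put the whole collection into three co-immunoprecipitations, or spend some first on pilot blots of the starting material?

Poor bait capture is the usual fear, but your validated beads cover that. Less secure is the assumption that the partner reaches the tube. Extraction selects what dissolves, and can leave one piece of a protein behind while recovering the uncut form well. If the Slit fragment misses your lysate, empty beads could persuade you that it doesn't bind, or is never made.

Run the pilot, because a missing C-terminal band alone is no measure of cleavage. Labs disagree for unexplained reasons: the fragment may be obvious around 80 kDa without collagenase, or seldom seen until collagenase exposes it around 40 kDa.

Check your input at both sizes, and probe for the 150 kDa N-terminal piece as evidence of cutting. If neither C-terminal band appears, examine the insoluble pellet in hot SDS and the medium from dissociated embryos. Test for matrix retention using washed cells with and without collagenase, remembering that digestion might alter binding. Interpret a negative pull-down only if its input visibly contains the fragment.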